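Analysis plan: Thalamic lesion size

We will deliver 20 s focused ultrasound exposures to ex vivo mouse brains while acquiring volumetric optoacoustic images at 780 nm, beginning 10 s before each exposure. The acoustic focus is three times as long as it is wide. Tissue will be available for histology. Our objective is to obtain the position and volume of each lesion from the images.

The recorded amplitude initially grows as tissue heats. In the core it then reverses during sonication, whereas surrounding tissue tends to plateau and sometimes ends higher. Segmenting by greatest enhancement could therefore omit the core.

Since this behaviour is not consistent across laboratories, we will first compare core, surrounding and unsonicated traces with histology at a few sites, including one heated too mildly for damage.

Each voxel will be expressed as relative change from its baseline median. Voxels declining from the outset will be excluded, and those rising before declining will be retained. We will average within concentric ellipsoidal shells matching the focus and fit exponential heating curves to the sonication period alone. Shells with R² < 0.95 will be flagged, provided they first rose above noise, and this cut-off will be calibrated histologically.

The outermost flagged shell's inner and outer lateral radii will give a range through V = (4/3)πhr³, with h = 3. This coarse estimate often stops one shell short. We will report it if downturns match lesions, and otherwise use histological volumes.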